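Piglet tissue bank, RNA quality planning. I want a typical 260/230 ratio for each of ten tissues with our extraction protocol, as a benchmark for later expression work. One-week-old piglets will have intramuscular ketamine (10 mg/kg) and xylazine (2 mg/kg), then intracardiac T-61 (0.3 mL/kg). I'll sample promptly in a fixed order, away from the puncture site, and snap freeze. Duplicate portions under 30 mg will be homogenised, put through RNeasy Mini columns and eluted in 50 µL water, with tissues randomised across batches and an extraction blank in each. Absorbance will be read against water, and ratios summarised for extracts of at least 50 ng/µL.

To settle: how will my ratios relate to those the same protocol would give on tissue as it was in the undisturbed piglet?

The 260/230 ratio compares RNA absorbance with that of contaminants reaching the eluate. With RNeasy columns, the main one is guanidine thiocyanate from the lysis buffer, sometimes joined by tissue material such as polysaccharide or protein. The ratio therefore depends mostly on washing, bulk tissue composition and RNA concentration.

Could the injected drugs shift it? They would have to survive purification in amounts that absorb appreciably, or substantially change the tissue within minutes. Ketamine and xylazine total 12 mg/kg, which is roughly 0.4 µg in a 30 mg piece if evenly distributed. T-61 adds roughly 80 mg/kg of active ingredients, or another 2 to 3 µg on the same basis, though heart and lung will receive more. These small molecules are poorly retained on silica and soluble in the ethanolic washes. Even allowing an illustrative 0.1% carryover, only about 3 ng would accompany at least 2,500 ng of RNA, and ten times that would barely move the ratio.

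T-61 can damage tissue where it arrives concentrated, but sampling away from the puncture avoids the worst of this, and extra blood from congestion is largely cleared during extraction. Sedation and death can alter metabolites and some transcripts, yet a few minutes will hardly change total RNA or the bulk material loaded onto the column.

The remaining scatter should be mainly technical. Randomisation spreads batch differences across tissues, blanks reveal reagent carryover, and the 50 ng/µL threshold excludes dilute extracts in which a trace of salt dominates the reading.

The ratios should be essentially the same as this protocol would give on tissue from the undisturbed piglet. Clean extracts should read roughly 1.8 to 2.2, with lower and more variable values in low-yield tissues. The median and spread for each tissue can serve as the benchmark for extracts of at least 50 ng/µL, with no correction for the euthanasia method.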